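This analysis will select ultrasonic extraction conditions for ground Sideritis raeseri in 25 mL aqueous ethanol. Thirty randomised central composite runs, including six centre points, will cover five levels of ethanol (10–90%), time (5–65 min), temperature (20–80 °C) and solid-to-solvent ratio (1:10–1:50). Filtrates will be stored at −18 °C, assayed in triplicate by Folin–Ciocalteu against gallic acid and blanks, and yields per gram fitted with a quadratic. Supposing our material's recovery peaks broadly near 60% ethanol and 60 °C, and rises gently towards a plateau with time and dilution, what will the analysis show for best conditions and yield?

A four-factor quadratic has 15 coefficients, which raises the question of whether 30 runs can support it. They leave ten degrees of freedom for lack of fit and five for pure error, enough for a response this smooth. A parabola may place a shallow maximum on a plateau, but misplacing the optimum on such flat ground costs little yield.

The analysis should therefore select roughly 60% ethanol and 60 °C, with fairly long extraction and generous solvent, roughly 50–65 minutes and 1:40–1:50. Predicted yield, in mg gallic acid equivalents per gram, should lie near or slightly above the best runs, and an extraction at those settings should come close to it.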